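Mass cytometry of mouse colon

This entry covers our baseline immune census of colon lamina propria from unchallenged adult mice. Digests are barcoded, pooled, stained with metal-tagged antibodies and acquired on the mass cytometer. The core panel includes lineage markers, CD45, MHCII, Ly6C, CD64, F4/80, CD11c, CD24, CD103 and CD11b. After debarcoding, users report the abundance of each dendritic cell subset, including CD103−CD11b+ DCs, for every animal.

Labelling every CD64−CD24+CD103−CD11b+ event a DC would overstate this subset. Atypical colonic macrophages lack CD64, F4/80, CD88 and CX3CR1, and metal tags miss them just as fluorescent ones do.

1. Add both CD14 and CD26. About 30% of the usual gate is CD14+, and CD26 separates the DCs from the macrophages within that portion.
2. Exclude Ly6C+ and CD64+ events from live, lineage-negative CD45+MHCII+ cells. Retain CD14+ events, because removing them loses real DCs.
3. Select CD11c+CD24+ and then CD103−CD11b+ events, and display CD14 against CD26.
4. Place boundaries using staining controls. CD103+ DCs show where CD14−CD26+ cells lie, and conventional macrophages show where CD14+CD26− cells lie.
5. Record both CD26+ populations as DCs and the CD14+CD26− population as macrophages. Multiply each animal's parent count by its own DC fraction, since a fixed correction hides variation.
6. Compare matching segments, because the mixture changes along the colon.

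Support comes from one laboratory's steady-state mice. Mass cytometry destroys cells, so check morphology and zymosan uptake with a parallel fluorescence sort.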